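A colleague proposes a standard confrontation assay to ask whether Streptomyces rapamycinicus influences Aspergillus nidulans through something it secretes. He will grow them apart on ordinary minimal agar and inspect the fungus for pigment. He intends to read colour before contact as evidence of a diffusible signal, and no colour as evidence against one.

The second reading is unsafe. The bacterium does induce yellow pigment at a distance, but dense growth on minimal agar seems to make it much harder to see. In thin mycelium on nutrient-free agar it is readily visible, so he should begin there.

The base should contain only agar and, per litre, 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. Food belongs in two opposing 15 mm wells, with appropriately supplemented Aspergillus minimal agar for the fungus and M79 agar for the bacterium. Each receives 1 µL of spores, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively, followed by seven days at 30°C.

The proposal also lacks a fungus-only plate, without which colour cannot be credited to the bacterium. To rule out unseen contact, he should add a plate with the bacterium inside dialysis tubing, expecting a weaker yellow. Should everything stay pale, his next step is to test concentrated bacterial extract against medium-only extract. If the facing edge yellows, even behind tubing, and the control does not, he should conclude that the signal diffuses.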